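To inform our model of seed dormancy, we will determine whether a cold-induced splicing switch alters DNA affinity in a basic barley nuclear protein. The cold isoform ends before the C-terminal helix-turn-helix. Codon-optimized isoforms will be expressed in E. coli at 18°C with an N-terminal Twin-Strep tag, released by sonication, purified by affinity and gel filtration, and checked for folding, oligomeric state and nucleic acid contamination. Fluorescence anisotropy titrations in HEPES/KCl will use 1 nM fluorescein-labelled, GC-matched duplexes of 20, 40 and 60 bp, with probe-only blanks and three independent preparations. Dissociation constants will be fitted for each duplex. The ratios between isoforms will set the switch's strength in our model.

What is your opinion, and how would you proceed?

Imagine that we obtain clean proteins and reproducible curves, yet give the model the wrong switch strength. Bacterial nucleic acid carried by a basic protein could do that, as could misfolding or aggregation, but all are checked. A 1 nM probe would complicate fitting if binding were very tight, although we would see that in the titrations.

What could pass all those checks and still distort the ratio? A short probe might leave no room for a second DNA contact, but our three lengths address that. The feature we never vary is the N-terminal Twin-Strep tag, which neither isoform has in barley. Sharing it protects us only if it shifts both affinities by the same factor.

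That is doubtful when one protein lacks a binding domain. A basic protein may contact DNA through several surfaces. If the tag hinders one near the N-terminus, the long isoform could still bind well through its helix-turn-helix, while the cold isoform would have little to fall back on. We would credit splicing with a loss partly caused by our construct, and might even get the direction wrong. We cannot tell beforehand whether this occurs, and finding the tag harmless on the long isoform would not settle it.

I would proceed with one change: make the tag cleavable and remove it from both isoforms, purifying away the protease, free tag and uncleaved protein. We should then titrate both on the 20, 40 and 60 bp duplexes and use the untagged ratios in the model, retaining any dependence on length.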